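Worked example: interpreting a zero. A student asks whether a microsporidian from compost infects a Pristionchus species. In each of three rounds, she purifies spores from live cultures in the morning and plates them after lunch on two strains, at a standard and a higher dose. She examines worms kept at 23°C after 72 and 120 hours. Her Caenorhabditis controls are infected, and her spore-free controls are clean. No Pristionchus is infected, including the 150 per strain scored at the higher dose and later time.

A negative of this kind deserves suspicion when the inoculum has come out of a freezer. Limited evidence suggests that spores kept at −80°C can stop infecting marginal hosts even though they still infect a permissive control. Here, however, the spores went from live cultures to the test plates within hours. There was no period in the freezer, so the ordinary interpretation applies and no further exposure is needed.

First, read the controls. They show that each preparation was infectious and give no sign of contamination. Next, calculate how much infection the sampling could have missed. When none of n animals is infected, the 95% upper bound on the infected fraction is approximately 3/n. For each strain at the higher dose and 120 hours, this is 3/150, or 2%.

The student should report that no infection was detected, giving the strains, doses, temperature, scoring times, spore age and counts. As with any exposure assay, her bound describes the inocula and conditions she used.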